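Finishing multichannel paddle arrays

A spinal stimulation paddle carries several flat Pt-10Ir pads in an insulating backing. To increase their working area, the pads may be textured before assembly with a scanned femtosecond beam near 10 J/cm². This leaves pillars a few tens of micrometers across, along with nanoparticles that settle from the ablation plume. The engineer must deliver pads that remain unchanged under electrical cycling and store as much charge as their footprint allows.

Most people would first drop the pads into ethanol and sonicate them. Within a minute, however, this can fracture the pillars, carrying away pieces that reach 5–10 µm. Enough relief survives for the pads to appear intact, and the diminished charge storage and capacitance are easily blamed on the laser recipe.

A jet of CO₂ snow is the better finish. It leaves a comparably stable surface and ordinarily retains more performance, although fragments of up to 2–4 µm are still lost.

Mount the pads firmly and incline the nozzle about 30° to the stage. Establish the working distance and exposure from matched micrographs of one location, taken before and after spraying at approximately 1,000×, 5,000× and 20,000×. The correct setting is the weakest that eliminates the nanoparticles.

Qualification requires a minimum of three pads per treatment, including an uncleaned set. Sweep each through 45 cycles at 50 mV/s in phosphate-buffered saline, spanning −0.6 to 0.8 V against Ag/AgCl. Accept treatments whose topography shifts much less than that of the uncleaned set, then rank them by charge storage and capacitance per area. The fragment sizes are only approximate guides, and durability after implantation is unknown.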